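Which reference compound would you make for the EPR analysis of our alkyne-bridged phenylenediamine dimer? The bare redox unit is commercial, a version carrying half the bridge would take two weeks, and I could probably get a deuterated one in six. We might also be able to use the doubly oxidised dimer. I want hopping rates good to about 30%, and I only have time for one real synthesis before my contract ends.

Make the half-bridge version. The alkyne shifts spin density and makes the two nitrogens inequivalent, so this compound gives the best estimate of the localised couplings, whose errors feed directly into your rates. Cap the alkyne, ideally to resemble the rest of the bridge, since terminal ones can be reactive after oxidation.

Meanwhile, use the commercial unit to settle oxidation conditions. Then measure reference and dimer in the same solvent at the same temperatures, checking that the dimer's fast-exchange couplings are about half the reference values. Even then, hopping also averages any unresolved protons, which may bias rates. Measure those by ENDOR, include the largest in the exchange model, and refit the reference's residual width before fitting rates. Around 30% is realistic where exchange visibly changes the lineshape.

Deuteration only earns its six weeks if proton structure hides that change, which you can simulate beforehand. Try the dication as a cross-check, but spin coupling may make it silent or quite different.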